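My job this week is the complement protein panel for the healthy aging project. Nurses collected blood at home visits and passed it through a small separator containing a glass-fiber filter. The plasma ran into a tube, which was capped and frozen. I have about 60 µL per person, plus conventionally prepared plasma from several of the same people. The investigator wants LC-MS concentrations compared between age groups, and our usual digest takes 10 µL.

Glass fiber makes me stop and ask where the plasma ended up. If it had traveled along a strip and dried there, my choice of piece would matter, since the stretch nearest the red cells can give close to twice as much protein for its area. I would then leave out that stretch and use the region from 5 to 20 mm.

But these samples ran into tubes. Once I thaw and mix them, one aliquot is as representative as another, and my pipette sets the volume. I have no position to choose and no fraction to reject.

I'll run the routine procedure: mix each tube, take 10 µL, add labeled standards, digest, and quantify against the calibration curve. I'll randomize age groups across batches and include pooled plasma to track precision. The conventional samples will let me check, target by target, whether the separator changes the readings.

I'll report concentrations per volume as measured. There are no strip offsets to correct, and scaling to total protein could remove a real age difference.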